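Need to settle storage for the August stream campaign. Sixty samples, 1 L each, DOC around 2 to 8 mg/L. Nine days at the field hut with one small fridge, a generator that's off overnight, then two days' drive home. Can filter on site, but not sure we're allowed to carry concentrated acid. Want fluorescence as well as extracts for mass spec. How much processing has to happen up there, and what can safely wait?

Filter everything on the day and, ideally, extract there, since 60 L won't fit the fridge. Use combusted GF/F filters and include field blanks.

For fluorescence, refrigerate 40 mL, unacidified and 0.2 µm filtered, in amber glass. Use cold packs overnight and while driving, and measure immediately on return.

For extracts, ask about carrying 1 M HCl. Reaching pH 2 usually takes 10 to 20 mL per litre. Load onto methanol-conditioned 1 g PPL cartridges, rinse with 0.01 M HCl, expel the water and keep cool. Drying and methanol elution can wait.

If acid is banned, keep 0.2 µm filtered litres dark in coolers and extract at home, accepting some loss of labile material. Either way, test an eleven-day hold on local water first.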